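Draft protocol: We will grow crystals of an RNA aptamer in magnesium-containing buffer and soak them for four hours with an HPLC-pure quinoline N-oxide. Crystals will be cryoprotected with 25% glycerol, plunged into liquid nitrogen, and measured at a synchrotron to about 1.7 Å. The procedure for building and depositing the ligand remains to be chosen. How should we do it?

Comments: Ice is the familiar concern, but the glycerol and rapid cooling already address it.

Less obviously, the readout exposes a labile compound to bond-breaking energy, and products formed that way are easily taken for the expected molecule. Chemists meet this when hot thiolate, intended only to remove methyl groups, also ejects sulfur from a biaryl and leaves a deceptively plausible NMR pattern.

Here the energy comes from X-rays. In protein crystals, a quinoline N-oxide's oxygen can end up on carbon, probably through irradiation. For RNA this is a suspicion, but overlooking it would misplace the oxygen and hide a new hydrogen-bond donor. Since a pure stock cannot identify the irradiated ligand, add these steps:

1. Calculate a difference map before placing ligand or site waters.
2. Orient the ring, exclude a flipped pose, and locate the oxygen density.
3. If migration is plausible, refine N-oxide and 2-quinolone identically with separate restraints (N–O about 1.30 Å, C=O about 1.24 Å), comparing local difference peaks.
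4. Deposit the supported species and report the compound added. If they are indistinguishable, retain the N-oxide and state the uncertainty.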